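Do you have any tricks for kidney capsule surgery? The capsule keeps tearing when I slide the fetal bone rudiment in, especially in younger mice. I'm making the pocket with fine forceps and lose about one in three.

Make the pocket with a smooth glass rod instead of forceps, and keep the capsule wet throughout. Forceps tips catch the membrane, and it becomes fragile within a minute or so of drying. Flame a pulled Pasteur pipette to a rounded tip about 0.5 to 1 mm across, and drip warm saline on the kidney every 20 to 30 seconds.

Exteriorize the kidney through a body wall incision just small enough to hold it out without choking its blood supply. Nick the capsule near one pole with a 27 to 30 gauge needle or spring scissors, making the opening slightly wider than the rudiment, usually about 2 mm. Slide the wet rod in flat and sweep gently until the pocket is about twice the graft's length.

Since it tears during insertion, look at the rudiment too. Trim off adherent muscle and any jagged ends, sparing the perichondrium, and send it in lengthwise with the smooth cartilage end first. Barely lift the capsule edge, push with the rod, then stroke the graft away from the opening from outside. The nick needs no closure. Small rudiments can also be delivered through polyethylene tubing with a smooth tip, so that the tubing takes the friction.

Where it tears tells you what to change. A split from the entrance means the nick is too small or you're lifting too hard, a hole ahead of the instrument means your angle is too steep, and a split over the graft means the pocket is tight or the rudiment is too bulky.

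Younger mice do have more delicate capsules, so use hosts of 8 to 12 weeks if the design allows. Otherwise, use an earlier rudiment or a smaller bone, such as a metatarsal. After a small tear, you can often make a fresh pocket at the other pole, if your protocol permits. Practice on a few fresh cadavers first, and have the rudiment ready before exposing the kidney.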